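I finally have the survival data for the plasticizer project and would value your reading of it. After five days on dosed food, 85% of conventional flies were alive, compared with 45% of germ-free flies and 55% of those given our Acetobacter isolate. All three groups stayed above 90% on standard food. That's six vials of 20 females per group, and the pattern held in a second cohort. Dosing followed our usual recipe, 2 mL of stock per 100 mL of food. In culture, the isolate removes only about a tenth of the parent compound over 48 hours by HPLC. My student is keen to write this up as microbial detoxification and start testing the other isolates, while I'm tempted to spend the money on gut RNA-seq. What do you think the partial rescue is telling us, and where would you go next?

I wouldn't call it detoxification yet. Your recipe adds 2% solvent, and standard food doesn't control for that. Is it DMSO? At around that level, DMSO alone can kill germ-free adults within days while sparing conventional ones, and adding back one isolate needn't restore tolerance. That could produce your whole pattern. Ethanol would need checking too. If the vehicle proves harmless, my best bet is better nutrition or gut resilience. The isolate's ten-point gain could be within vial variation, and 10% removal could be adsorption or abiotic loss.

I'd proceed in this order:

1. Run standard food, 2% vehicle and dosed food in all three groups, adding the same dose at 0.25% solvent (an eightfold stronger stock, if it dissolves) with its own control in each. If vehicle reproduces the pattern, reformulate. If the gap persists at low solvent and each group's vehicle control matches standard food, it's the plasticizer. Analyze by vial against each group's own vehicle control, with cohort as a block.
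2. Measure intake with dyed food, and plate flies to check that the isolate survives dosing. Poor colonization could explain weak rescue.
3. If the effect holds, compare live isolate, heat-killed isolate and the restored whole community. Rescue by dead cells suggests nutrition or host signaling, while stronger community rescue justifies your student's screen.
4. Measure parent compound and metabolites in food and flies against sterile controls, which a detoxification claim will need.

Hold off on RNA-seq, but freeze guts from the low-solvent groups at day one or two, before deaths begin, so they're ready if the results point to the host.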